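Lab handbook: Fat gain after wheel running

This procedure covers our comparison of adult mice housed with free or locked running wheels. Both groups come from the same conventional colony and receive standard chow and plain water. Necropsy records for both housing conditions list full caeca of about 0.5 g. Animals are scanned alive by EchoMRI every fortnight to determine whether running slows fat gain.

1. Consider caecal size before choosing the outcome. An enlarged caecum, as in germ-free mice, can register unpredictably as fat and calls for blinded depot dissection. These groups have similar, normal caeca, so use scanned fat as usual.
2. Run the routine calibration and scan at a consistent time of day, to limit drift and feeding-related variation.
3. Record fat and lean mass in grams at every session, so each mouse has its own baseline.
4. Compare fat gain between groups, allowing for repeated measurements. No caecal adjustment or extra dissection is needed.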